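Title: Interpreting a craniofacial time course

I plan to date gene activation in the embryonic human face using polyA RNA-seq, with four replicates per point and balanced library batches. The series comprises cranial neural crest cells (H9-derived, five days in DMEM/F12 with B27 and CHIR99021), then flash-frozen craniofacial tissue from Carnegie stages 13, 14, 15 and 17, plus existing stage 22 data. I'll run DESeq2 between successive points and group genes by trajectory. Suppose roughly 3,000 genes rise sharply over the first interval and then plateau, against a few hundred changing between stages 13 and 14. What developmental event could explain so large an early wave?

Bulk RNA-seq averages over every cell in a sample. Your first point is one cultured cell population under Wnt stimulation, whereas all later points are tissue containing mesenchyme, epithelium, vessels and blood. Genes from those additional cell types, or genes low in culture, will jump at stage 13 and then plateau.

The wave therefore most likely reflects the switch from culture to tissue, and cannot be assigned to a developmental event. Some real crest differentiation is probably included, but sample source and time are completely confounded, which balanced batches cannot fix. Start the trajectories at stage 13 and keep the cells as a separate reference. Dating earlier activation requires earlier embryonic tissue.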